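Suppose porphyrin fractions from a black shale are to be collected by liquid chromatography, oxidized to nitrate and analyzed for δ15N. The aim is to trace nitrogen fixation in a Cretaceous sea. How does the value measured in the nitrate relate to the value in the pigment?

Most analysts would irradiate everything indefinitely, accepting possibly needless time and solvent blank. By mass balance, δ(nitrate) − δ(pigment) = (1 − f)[δ(nitrate) − δ(unconverted N)], where f is the fraction converted. The error vanishes as f approaches one. Pure vanadyl octaethylporphine nearly gets there without UV in 0.05 M K2S2O8 and 0.5 M NaOH, but shale fractions might not. So split a fraction at working load, irradiate half for 6 h in dichloromethane, then dry and digest both together with separate blanks. Keep UV for this shale until corrected yields and δ15N both agree.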